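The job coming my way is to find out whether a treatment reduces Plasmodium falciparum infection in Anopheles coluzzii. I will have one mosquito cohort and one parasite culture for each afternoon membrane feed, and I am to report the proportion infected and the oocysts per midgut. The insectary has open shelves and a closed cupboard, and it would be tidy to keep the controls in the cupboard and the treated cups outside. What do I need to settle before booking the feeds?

That tidy arrangement has to go. These mosquitoes are infected more often and carry more oocysts when kept in dark enclosures before, during and after the feed than under standard lighting. With only my controls shut away, a useless treatment could look as though it blocks transmission.

Could I rely on feeding everyone at once? No, the difference appears at the same feeding time. It also appears without a detectable difference in meal size, so picking out engorged females may not rescue me.

I need identical cups, lighting and covers while the mosquitoes wait, while they feed and while they rest afterwards. It is unknown which stage matters, so I will match all three. Any shelf I use gets both groups.

Ordinary lighting will do if the controls are infected well enough to show a reduction. Otherwise everyone gets three dark hours beforehand, foil during feeding and about 18 hours in an opaque box, then the usual 12 hours light and 12 hours dark. I will choose one regime now and write it on every feed sheet.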